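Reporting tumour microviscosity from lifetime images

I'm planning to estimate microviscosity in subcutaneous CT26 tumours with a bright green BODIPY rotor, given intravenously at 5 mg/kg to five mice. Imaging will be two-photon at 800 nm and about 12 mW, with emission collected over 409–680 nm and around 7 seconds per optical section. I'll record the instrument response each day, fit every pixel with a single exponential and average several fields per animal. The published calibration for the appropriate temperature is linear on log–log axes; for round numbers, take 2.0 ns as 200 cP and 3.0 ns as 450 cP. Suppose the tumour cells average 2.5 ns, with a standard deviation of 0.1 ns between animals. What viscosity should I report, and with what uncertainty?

I'll start with the conversion. A 1.5-fold increase in lifetime corresponds to a 2.25-fold increase in viscosity, so viscosity scales as lifetime squared. At 2.5 ns, that gives 200 × (2.5/2.0)², or about 313 cP. The 4% spread in lifetime becomes 8% in viscosity, or 25 cP.

Rotor calibrations are normally made in uniform solvent mixtures, where the dye is the only emitter and experiences one environment. Does a tumour come close enough? Tissue contains NAD(P)H and flavins, which are excited at 800 nm and emit within this broad window. If their effective lifetime were roughly 1.5 ns, they would need to contribute around a tenth of the photons to shift my result by 0.1 ns. They are weak emitters, however, and a bright BODIPY at this dose should dominate in well-labelled cells. I would expect a small bias, which I can confirm by comparing counts with an uninjected tumour at the same settings and excluding dim pixels.

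The other assumption is that the dye reports one kind of environment. Cells offer several membranes and protein surfaces, but these rotors are relatively insensitive to polarity at such high viscosities, and the temperature is already matched. A substantial second population should show in the fit residuals. Nothing given suggests one, so I would treat the result as a solvent-equivalent viscosity of the dye's surroundings.

I would report an apparent microviscosity of about 310 ± 25 cP, as the mean and standard deviation across five mice. The standard error is about 11 cP, giving a 95% confidence interval of roughly 280–345 cP. I would state that this excludes calibration uncertainty and describes the probe's local environment, rather than the bulk viscosity of the tumour.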